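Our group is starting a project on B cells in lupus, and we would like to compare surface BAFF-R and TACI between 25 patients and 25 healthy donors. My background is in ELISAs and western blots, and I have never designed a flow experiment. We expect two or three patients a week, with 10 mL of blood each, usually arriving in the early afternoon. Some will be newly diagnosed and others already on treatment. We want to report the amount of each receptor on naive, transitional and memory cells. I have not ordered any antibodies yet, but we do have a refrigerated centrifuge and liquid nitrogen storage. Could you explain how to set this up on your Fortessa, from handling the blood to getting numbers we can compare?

I would freeze the cells and stain them in batches containing both patients and controls. First, compare fresh and frozen cells from three donors, since freezing can alter staining. If it does so inconsistently, stain fresh throughout.

Isolate mononuclear cells over Ficoll at room temperature within four hours of collection. Freeze two vials in 90% FBS with 10% DMSO, using a controlled-cooling container at −80°C overnight, then liquid nitrogen. Save plasma for a BAFF ELISA, because high BAFF can lower measured BAFF-R. Record treatment, especially steroids, belimumab and rituximab.

Check the Fortessa's laser configuration before ordering. A reasonable panel is BAFF-R FITC, TACI PE, CD19 BV421, CD27 APC, IgD BV510, CD38 PE-Cy7, CD24 BV605 and a near-infrared viability dye. Titrate everything. Stain one to two million cells with viability dye, then Fc block and antibodies in Brilliant Stain Buffer for 30 minutes at 4°C, and wash twice.

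Include single-stain compensation controls, controls omitting each receptor antibody, and the same reference donor in every batch. Hold bead fluorescence targets constant, and aim for 20,000 B cells.

Within live, single CD19-positive cells, gate transitional (CD24-high CD38-high), then naive (IgD-positive CD27-negative) and memory (CD27-positive, excluding CD38-bright plasmablasts). Compare background-subtracted median fluorescence per subset, adjusting for batch. This gives relative amounts, much like a normalized western.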